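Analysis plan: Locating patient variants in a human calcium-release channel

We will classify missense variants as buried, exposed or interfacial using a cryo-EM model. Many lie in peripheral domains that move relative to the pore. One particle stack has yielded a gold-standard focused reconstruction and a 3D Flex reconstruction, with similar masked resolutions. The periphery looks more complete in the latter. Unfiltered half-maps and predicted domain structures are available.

We should examine the unmasked half-map FSC before letting the flexible map determine any variant's environment. A deformation model common to both halves may introduce correlated noise. Tight masking can hide the evidence by excluding solvent, and noise substitution only addresses correlation from the mask itself.

Calculation. For each reconstruction, we will compute FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²) per shell, where F₁ and F₂ are the unfiltered half-maps' Fourier coefficients. We will do so without masking and with an identical tight mask.

Decision. We will flag any high-frequency plateau, bump or rise, up to Nyquist, that occurs in the flexible unmasked curve but not in the focused control, and record its onset. A feature in both will prompt a search for duplicates or another shared cause. Local resolution and density will be compared for the pore and each peripheral domain.

Unflagged map. Provided the density improves, we will refine against the flexible map to its local resolution.

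Flagged map. Detail at or beyond the onset will be excluded regardless of the masked resolution. The flexible map will serve only to position mobile domains resolved at distinctly coarser resolution. We will low-pass filter it to their local resolution or slightly coarser and fit the predictions under distance restraints. The assembled channel will then be refined against the focused map under reference restraints.

Validation. We will inspect helices in the filtered density, compute the model-map FSC against the focused map, and publish masked and unmasked curves.

Classification. Each variant will be listed with its supporting map. Variants in domains placed using filtered density will receive approximate locations, with no claims about side-chain contacts.

Limitations. How often this artifact occurs and how much it alters protein density are unknown. Even after a clean result, we will inspect key sites in both maps.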